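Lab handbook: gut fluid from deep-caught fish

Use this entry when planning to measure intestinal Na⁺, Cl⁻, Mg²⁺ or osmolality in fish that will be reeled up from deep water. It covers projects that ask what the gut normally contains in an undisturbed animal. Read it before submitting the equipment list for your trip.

1. Recover fish at habitat temperature until values plateau, and estimate resting chemistry from them. Blackbelly rosefish fresh from 400 m have anterior fluid with less Mg²⁺, about 1.5 times the osmolality and over three times the Na⁺ of recovered fish.
2. Dissect some aboard too, because the difference isn't established for other species or gear.
3. Compare rested and towed recovered fish, equally fasted, in seawater with non-absorbed tracer, because seawater entry is only the likely cause.
4. Until that check is done, report deck readings simply as post-capture values.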